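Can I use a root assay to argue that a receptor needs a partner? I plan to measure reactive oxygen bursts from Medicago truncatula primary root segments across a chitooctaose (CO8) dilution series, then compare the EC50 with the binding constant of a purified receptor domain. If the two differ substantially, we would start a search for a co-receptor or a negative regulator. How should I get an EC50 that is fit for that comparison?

Measure it with and without acetazolamide, after checking that the drug suits your assay. A binding constant refers to a maintained concentration, whereas your EC50 refers to a starting dose. Around Medicago lateral roots, about half the CO8 is gone in 10 minutes. Root chitinases are the likely cause, and a similar loss in your wells could open a gap between the two numbers without any extra signalling protein.

1. Keep segment size and well volume constant. Follow CO8 roughly by MALDI-TOF in timed samples, since your segments need not match lateral roots. If it remains level, you can skip the inhibitor.
2. Otherwise, soak segments in 1 mM acetazolamide for 30 minutes, and include it at 1 mM with the CO8. Treat controls with 0.1% DMSO, keeping solvent equal everywhere. The drug slows CO8 loss from around lateral roots, and boosts the burst in primary root segments given 1 µM CO8.
3. Before the full series, choose doses of CO8 and flg22 that give clear but submaximal bursts. Test them, blanks and tissue-free peroxide wells with and without drug at matched pH. You need this because acetazolamide also inhibits carbonic anhydrases, and might make roots more responsive to everything.
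4. If the flg22 or peroxide signal moves, do not derive an EC50 with the drug. If no signal moves, leave it out, without taking that as proof that CO8 is stable. If only the CO8 signal increases, preservation is the more plausible reading, and you should keep both conditions.
5. Fit each curve against starting concentration, and report the values side by side. The treated EC50 isn't the true sensitivity, as protection is incomplete. Don't simply halve the untreated value either, because fragments of four or more units still signal.

An EC50 also depends on downstream amplification, so it need not equal a binding constant. Show your estimates next to the binding value, and launch the search only if independent genetic or interaction evidence supports it.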